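Eight supplements come out of the adult recipe, and newborn mouse pituitary cells make far more organoids, while adult cells hardly respond. Possibly the young cells supply some factors themselves. Compared only in adult medium, the ages look much alike.

I've also been reading about gene-finding software. Training it on genes with long stretches of neighbouring DNA makes SNAP less accurate but scarcely troubles GlimmerHMM, for unknown reasons. In both, the common default quietly takes sides.

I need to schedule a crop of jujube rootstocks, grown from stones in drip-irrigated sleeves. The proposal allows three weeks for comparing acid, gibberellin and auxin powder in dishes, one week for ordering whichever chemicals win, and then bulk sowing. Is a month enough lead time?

That timetable lets the dish take sides, as the medium and training length do. Treatments suited to draining soil could lose before I place the order. In stony Cordia boissieri seed, gibberellin alone leads in dishes yet flops outdoors, where adding the apparently useless acid and harmful auxin works. I can only suspect this of jujube.

I'll therefore strike nothing off until the combination has been through our sleeves. The three weeks can settle doses and acid time. Then come untreated stones, each single treatment, acid plus gibberellin, and the full sequence, around 70 each, under ordinary drip. Counting seedlings takes at least two months more, so I'll ask for a minimum of three months before bulk sowing.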